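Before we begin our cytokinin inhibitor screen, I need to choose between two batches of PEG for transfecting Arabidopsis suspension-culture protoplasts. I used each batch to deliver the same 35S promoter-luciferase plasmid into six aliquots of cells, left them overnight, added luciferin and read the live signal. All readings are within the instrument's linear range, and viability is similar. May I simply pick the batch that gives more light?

Yes, go ahead. An overnight wait is harmful when you measure cytokinin induction of ARR5 luciferase, because basal light builds up and masks the rise. For that screen, start at about six hours and co-express ARR2 to get enough response. Your present plasmid is constitutive, however, and accumulated luciferase is exactly what you want to measure. Subtract the blank, divide by the number of cells plated, and compare the batch means with a confidence interval for their difference. Choose the brighter batch if its advantage holds with a fresh protoplast preparation.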